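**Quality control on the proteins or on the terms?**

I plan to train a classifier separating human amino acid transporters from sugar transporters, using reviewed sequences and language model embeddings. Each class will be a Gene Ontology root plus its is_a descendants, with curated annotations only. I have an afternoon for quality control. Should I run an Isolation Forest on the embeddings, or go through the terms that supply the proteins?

**Best answer**

Most of your labels will be inherited from a parent category. When a subcategory is filed under the wrong parent, all its members arrive together, and they can resemble one another enough that none looks unusual.

Here the subcategories are GO terms, and curation vouches only for each protein's attachment to its term. The 2025-03-16 release has a wrong is_a link that puts glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171), although what they conduct is inorganic ions. Humans have 18 such receptor genes, which could form a cluster that the forest misses. You would then teach the model that these channels carry amino acids.

Spend the afternoon on the terms. In your release, read the definition of every descendant that contributes proteins, and ask whether the substrate actually crosses the membrane. Subtract GO:0004970 and its descendants, along with any other branch that fails. Match direct annotations to what remains, keeping proteins with independent, valid support. Then tabulate by family to confirm that the receptors have gone and known transporters remain.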